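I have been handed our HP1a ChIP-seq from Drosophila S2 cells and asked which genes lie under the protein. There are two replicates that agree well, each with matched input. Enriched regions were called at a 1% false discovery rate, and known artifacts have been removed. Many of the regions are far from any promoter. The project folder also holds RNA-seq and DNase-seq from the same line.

Should I trim these calls before assigning genes? For a factor that binds accessible DNA, I would keep only peaks overlapping DNase-sensitive regions, because a quarter or more of significant calls can lie outside them, mostly at distal positions, and those seldom validate. But this is HP1a, a heterochromatin protein. Closed chromatin is where it belongs, so inaccessibility casts no doubt on a call, and requiring openness would erase real binding. I will keep the reproducible regions as they are and intersect them with the gene annotation.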